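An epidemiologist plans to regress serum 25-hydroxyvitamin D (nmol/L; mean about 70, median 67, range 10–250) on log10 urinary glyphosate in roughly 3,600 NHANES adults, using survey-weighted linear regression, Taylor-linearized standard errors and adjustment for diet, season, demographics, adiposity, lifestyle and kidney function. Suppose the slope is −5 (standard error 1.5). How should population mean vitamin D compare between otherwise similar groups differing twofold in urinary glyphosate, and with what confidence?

Let's follow glyphosate to the number on our x-axis. Much of what is swallowed leaves in faeces, while the absorbed part is barely metabolised and reaches urine within hours to a day or so. A spot sample therefore captures recent exposure, diluted by however much water the person is passing, and the lowest values fall below detection. Day-to-day noise would tend to flatten a slope against long-term exposure, and dilution merits a check with urinary creatinine. But we are comparing groups by measured urinary concentration, so these losses don't alter the conversion we need.

Vitamin D comes from skin and diet. Some stays in fat, some becomes 25-hydroxyvitamin D in the liver, and that circulates for weeks before further hydroxylation. We adjust for the main influences along that route, and the assay releases the protein-bound fraction, so little is left uncounted.

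Next, those concentrations enter the regression untransformed. Could their right tail manufacture the slope? Least squares doesn't need normal residuals to estimate differences in means, and Taylor-linearized errors don't assume normality or constant variance. We would need a few extreme, heavily weighted people to dominate. With a mean of 70 and a median of 67, the skew is mild. Even someone at 250, with average weight and glyphosate a full log unit from the centre, moves the slope by only roughly 0.3, assuming a predictor standard deviation of 0.4. That is small beside 5.

Finally, a doubling is 0.301 log10 units, giving −5 × 0.301 = −1.5 nmol/L, with a standard error of 0.45. We expect the group with twice the urinary glyphosate to average about 1.5 nmol/L lower, roughly 2% of the mean, with a 95% interval of about 0.6 to 2.4 lower. Survey degrees of freedom widen that only slightly. This is good evidence of a small adjusted association, though it doesn't establish causation.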